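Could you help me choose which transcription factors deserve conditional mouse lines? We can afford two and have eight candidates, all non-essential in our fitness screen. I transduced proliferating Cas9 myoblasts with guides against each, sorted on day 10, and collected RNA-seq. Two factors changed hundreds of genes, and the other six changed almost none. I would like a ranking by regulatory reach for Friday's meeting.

Leave those six unranked for now. Dividing knockout pools can respond strongly at days 3–5 yet look normal by day 7, perhaps because functional cells take over or knockouts adapt. Neither sorting nor your fitness screen excludes this, so you could discard your broadest regulator.

Repeat all eight with matched controls at day 4, using day 2 for any that prove essential. Rank them on early changes shared across guides. Fading is not seen in every lab, so keep some of each culture until day 10 to test it in myoblasts.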